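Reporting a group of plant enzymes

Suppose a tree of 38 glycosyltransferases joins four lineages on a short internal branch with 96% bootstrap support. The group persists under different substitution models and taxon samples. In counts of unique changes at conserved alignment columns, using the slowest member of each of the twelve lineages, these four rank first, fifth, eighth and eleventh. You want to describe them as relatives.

Report the group as a provisional clade, giving its support and the model and sampling checks. Strong support can mislead when a group consists of the least diverged sequences, because faster lineages attract one another and leave the slow ones united by ancestral residues. In that case, a divergence ranking alone would predict membership. Here the members span nearly the whole ranking, with outsiders between them, so shared slowness does not explain their grouping. The ordinary reading stands, and other genes or shared intron positions can corroborate it as usual.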